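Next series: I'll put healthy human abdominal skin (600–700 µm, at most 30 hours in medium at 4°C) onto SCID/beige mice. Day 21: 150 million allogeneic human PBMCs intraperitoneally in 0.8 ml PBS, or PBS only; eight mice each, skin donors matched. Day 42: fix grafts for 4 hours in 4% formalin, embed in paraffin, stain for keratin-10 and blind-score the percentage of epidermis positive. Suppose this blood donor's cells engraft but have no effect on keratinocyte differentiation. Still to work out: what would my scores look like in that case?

Keratin-10 switches on as keratinocytes leave the basal layer and begin to differentiate. Normal epidermis therefore shows a largely unstained basal row beneath a continuous positive band through the spinous and granular layers. In hyperproliferative or regenerating epidermis, expression is delayed or patchy, and the positive percentage falls. The score follows differentiation, so engrafted immune cells that leave differentiation alone should leave it essentially unchanged.

Could the grafting itself lower keratin-10 and look like a PBMC effect? Wounding does suppress it, mainly during the first couple of weeks and near the edges. But skin cut at 600–700 µm carries an intact epidermis on its own dermis, and it will have had three weeks to heal before injection and six before harvest. The suprabasal pattern should be largely restored by then. The PBS mice also have the same surgery, healing time and skin donors, so any lingering disturbance would shift both groups alike. It would not open a gap between them.

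Four hours in formalin is reasonable for tissue this thin, and both groups are processed alike, so the staining should show that pattern clearly.

My scores would therefore be high and overlapping in the two groups. As a rough estimate, I'd expect 70–85% of the living epidermal area to be positive, short of 100% because the basal layer is negative. The exact level will depend on epidermal thickness and my staining threshold. Individual grafts will scatter with skin donor and section angle, but the donor-matched differences between PBMC and PBS grafts should centre on zero, with no consistent direction. Both sets of eight would show a continuous suprabasal keratin-10 band, and I would be unable to sort the coded slides into their groups by that score.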